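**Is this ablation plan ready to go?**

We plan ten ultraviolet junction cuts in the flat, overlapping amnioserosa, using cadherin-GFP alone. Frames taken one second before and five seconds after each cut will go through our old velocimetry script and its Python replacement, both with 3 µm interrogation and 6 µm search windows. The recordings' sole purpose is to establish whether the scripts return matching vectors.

**Best answer**

You are aiming at a visible structure with unlabelled ones just beneath, so some shots may damage more than you intend. That misleads when the response is attributed to the target. In the amnioserosa, nuclei often underlie junctions, and hitting one is associated, for unknown reasons, with outward movement that can be mistaken for tension.

You may well hit some. However, your question is whether two programs agree on identical images, and you draw no conclusion about forces. Whatever made the tissue move, both receive the same pixels and should report the same displacement.

Run it as written, with the junction marker alone. Give both scripts the same projections, apply the same noise cutoff, and compare the vectors position by position, keeping inward and outward recordings alike.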